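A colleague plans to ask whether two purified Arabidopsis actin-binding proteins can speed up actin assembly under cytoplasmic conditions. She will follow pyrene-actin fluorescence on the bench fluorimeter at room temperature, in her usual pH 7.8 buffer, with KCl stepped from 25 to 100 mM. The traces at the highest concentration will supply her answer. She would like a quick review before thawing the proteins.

Most people would start by adding KCl, just as she proposes, and if stimulation survives, salt is no obstacle. A negative is harder to read, because her buffer is still more alkaline than cytoplasm. Activated talin and vinculin mutants show the danger. They stop nucleating by 75 mM KCl at 20 °C and pH 7.8, yet strongly stimulate polymerization in 100 mM KCl at 37 °C and pH 7.0.

That recovery isn't established for other regulators, and 37 °C is hot for Arabidopsis, so she must test her own pair and state the conditions with any claim.

If stimulation vanishes, she should keep that KCl concentration and repeat at 37 °C and pH 7.0, adjusting the pH warm. Her 25 mM reactions, held at 20 °C and pH 7.8, provide the activity control. Within each condition, she should compare maximum rates for actin alone, with each protein and with both.

I would approve the plan with that retest added. If both conditions are negative, she checks the preparations. If activity returns, she continues in that buffer, and otherwise she reports detecting it only in low salt.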